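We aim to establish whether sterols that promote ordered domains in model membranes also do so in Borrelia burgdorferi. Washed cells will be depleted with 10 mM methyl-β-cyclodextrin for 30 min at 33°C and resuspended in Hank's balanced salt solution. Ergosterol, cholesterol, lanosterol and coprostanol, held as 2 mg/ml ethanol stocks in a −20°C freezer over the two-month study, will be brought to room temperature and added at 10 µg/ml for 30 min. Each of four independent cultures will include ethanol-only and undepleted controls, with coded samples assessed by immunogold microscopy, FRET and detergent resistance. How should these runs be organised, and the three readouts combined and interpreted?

Ergosterol's conjugated diene is vulnerable to light and oxygen, so stock ageing deserves consideration. To change the ranking, however, a substantial fraction would have to degrade. That is unlikely over two months in closed ethanol stocks in a dark freezer at −20°C, and ordinary amber aliquots are sufficient. Crystallisation is the more practical concern, because 2 mg/ml is near ergosterol's solubility limit. Each stock should be fully clear before use, with gentle warming if needed.

The readouts also have different weaknesses. Antibodies can gather lipids even after fixation, and cold detergent can promote ordering, so either could exaggerate domains. For this to produce a false overall conclusion, antibody-free FRET in live cells would have to mislead in the same direction, which is much less likely.

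Each culture should be treated as a complete block. An undepleted portion is set aside, and the depleted remainder is divided among the four sterols and the ethanol control, all at 0.5% ethanol. Additions should be randomised and staggered to equalise time in buffer, with every tube supplying all three assays. FRET should be read at 33°C, alongside checks of motility and sterol incorporation, so that damage or poor uptake is not mistaken for poor ordering.

The design can answer the question as planned. Each readout should be compared with its own culture's depleted control, giving four paired estimates, and the assays should be combined by agreement in ranking, without averaging their different scales. The expected order is ergosterol and cholesterol highest, lanosterol weaker, and coprostanol near or below the depleted control. Agreement across all three would support the conclusion that sterols promote ordered domains in B. burgdorferi as they do in model membranes. FRET carries the claim about living cells, while effects confined to gold clustering or detergent resistance would show only a tendency to order during preparation.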